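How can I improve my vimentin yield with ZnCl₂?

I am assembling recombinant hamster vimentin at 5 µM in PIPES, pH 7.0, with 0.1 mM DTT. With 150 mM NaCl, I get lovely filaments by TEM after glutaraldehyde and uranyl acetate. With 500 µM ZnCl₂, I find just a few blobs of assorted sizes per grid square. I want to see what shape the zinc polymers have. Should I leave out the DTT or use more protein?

Your yield may be fine, and that much DTT does not block assembly. Zinc can make long, thick vimentin bundles that barely show up on grids, even after fixation. They probably fail to adsorb or come off during blotting, though this has not been tested.

Try assembling directly on a microscope slide, and do not wash it. Pipette 5 µL of 10 µM protein onto the glass, stir in 5 µL of 1 mM ZnCl₂ with the tip, and add a coverslip. Give it about 15 minutes at room temperature without letting it dry. Then look for fibres with differential interference contrast, starting at low magnification. Run 2.5 mM final zinc as your positive control, plus blanks lacking zinc or protein.

To see whether the fibres carry zinc, add 1 mM Zinquin acid to another unlabelled reaction before covering it, excite near 360 nm, and collect at 450–520 nm. You can also spin a tube reaction at 100,000 × g for 30 minutes. Plenty of pelleted vimentin suggests your grids missed the product. Keep using TEM for the NaCl samples.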